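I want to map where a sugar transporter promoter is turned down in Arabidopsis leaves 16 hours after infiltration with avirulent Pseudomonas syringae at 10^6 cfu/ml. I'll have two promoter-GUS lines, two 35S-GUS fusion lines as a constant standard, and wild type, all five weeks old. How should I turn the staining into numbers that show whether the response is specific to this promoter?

Before choosing a scale, notice that your standard lives in tissue exposed to the same disturbance as your test. Anything that broadly alters protein production or breakdown can move both, and scaling one to the other then conceals a change or creates one.

A 35S-driven GUS fusion can stain more weakly 14 to 20 hours after this dose, despite the enzyme's reputation for stability. The evidence for that is thin, and other labs find steady or rising 35S output, for reasons unknown. A fading standard would mask repression of your promoter. Staining the standard only in healthy leaves could instead make a general decline look specific.

So treat the 35S lines as something to be measured under infection. For every genotype, take untreated leaves, then mock and infected leaves at 16 hours. Use the infiltrated leaves themselves, since veins in distant ones can stain normally. Score midvein, secondary veins and mesophyll separately from 0 to 4, and compare treatments only within a tissue. Saturated stain can hide a loss, so keep half of each leaf for fluorometric GUS and transcript assays, with references verified as stable during infection. Calculate infected over mock for each construct separately. If your reporter falls while the 35S reporter holds, that supports specificity. If both fall, report both declines without attributing yours to promoter-specific regulation.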